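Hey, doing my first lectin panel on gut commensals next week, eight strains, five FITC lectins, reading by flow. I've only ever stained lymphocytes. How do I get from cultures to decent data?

Stain much as you would lymphocytes, but spin harder and use a DNA dye to distinguish bacteria from debris. Pilot two strains first.

Harvest everything at the same growth phase, ideally in the same medium, since surface glycans vary with both. Spin at 5,000 g for five minutes and wash twice in filtered HEPES saline with 0.1% BSA and 1 mM calcium chloride, adding 0.1 mM manganese chloride for ConA. Skip your usual FACS buffer, because serum glycoproteins compete and EDTA strips essential metals.

Stain about a million cells in 100 µl for 30 minutes in the dark, trying 2, 10 and 20 µg/ml, one lectin per tube. Wash twice, fix in 2% formaldehyde for 20 minutes, wash again and add a red DNA dye such as SYTO 62. Include unstained and DNA-only cells for each strain, plus each lectin preincubated with its competing sugar, usually 0.2 M. Baker's yeast makes a handy ConA positive.

Use log scales, trigger on side scatter and set the threshold against buffer alone. Collect 20,000 DNA-positive events at low speed, diluting until halving the concentration halves the event rate. Report median FITC against the sugar control from three independent cultures.

Lectins agglutinate bacteria, so check bright samples under a microscope. If you see clumps, lower the cell density and retitrate.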